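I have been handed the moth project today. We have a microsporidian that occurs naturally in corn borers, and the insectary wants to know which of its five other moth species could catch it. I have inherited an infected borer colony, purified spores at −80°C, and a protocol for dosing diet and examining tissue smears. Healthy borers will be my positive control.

The negatives are what people will rely on, so what could make one false? Frozen spores might lose the ability to infect a marginal host yet still infect borers, and my control would look fine. I will therefore rear the larvae first, purify from the live colony, and dose every species equally that day, without freezing anything. No species gets called uninfected otherwise. The evidence is scant and comes from nematodes, so I will also freeze part of the preparation and later repeat the same dose in whichever host proves hardest to infect.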